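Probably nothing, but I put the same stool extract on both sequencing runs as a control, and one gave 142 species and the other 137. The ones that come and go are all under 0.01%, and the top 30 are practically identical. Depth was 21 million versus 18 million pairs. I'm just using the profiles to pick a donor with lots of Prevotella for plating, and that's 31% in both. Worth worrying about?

No, your control shows that the two runs agree well. Species below 0.01% are near the detection limit, where a few reads decide whether they are reported, so 142 versus 137 is ordinary sampling variation, especially with slightly different depths. Prevotella is 31% in both, so go ahead and choose your donor.

For plating, viability matters more than small differences in abundance. Prevotella is oxygen sensitive, so use fresh stool if you can, get it into anaerobic conditions quickly, and use pre-reduced diluent and blood agar with haemin and vitamin K.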